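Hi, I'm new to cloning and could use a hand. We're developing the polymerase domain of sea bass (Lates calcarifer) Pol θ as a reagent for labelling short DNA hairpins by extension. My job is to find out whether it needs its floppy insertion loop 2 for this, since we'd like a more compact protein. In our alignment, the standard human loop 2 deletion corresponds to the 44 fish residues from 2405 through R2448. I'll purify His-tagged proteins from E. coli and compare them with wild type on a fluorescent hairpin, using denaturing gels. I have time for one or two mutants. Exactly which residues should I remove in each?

If I delete all 44 residues and extension disappears, what could have caused it? The loop might be needed, but I would get the same blank gel from a misfolded protein or from removing a working residue at the loop's edge. The alignment tells me where the human deletion falls, without telling me that everything inside it is floppy.

The endpoint bothers me most. R2448 is an arginine where the insertion rejoins the polymerase core, in a region that helps hold the primer. It could grip the DNA backbone, and a short hairpin offers few other contacts to compensate. Losing it might stop labelling even if the flexible loop is entirely dispensable. I can't establish that from the alignment, but keeping it costs almost nothing in size.

Would stopping at 2447 be enough? That keeps the arginine but joins it directly to the far side of the cut, which could pull it out of position. I'd rather keep six preceding residues as well. Removing 2405 through 2441 still saves 37 residues, and the full deletion then makes an informative partner. If only the shorter deletion works, the retained edge matters, through DNA contact or local structure. If both work, the loop is unnecessary. If both fail, a loop requirement becomes more plausible, although misfolding remains possible.

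Other explanations worry me less. The His tag is shared with wild type, and gross instability should show up during purification. Contaminating bacterial polymerase is unlikely to dominate a well-purified preparation, and denaturing gels distinguish real extension from binding or hairpin refolding.

I would make Δ2405–2441 as the main compact candidate, keeping residues 2442–2448, and Δ2405–2448 as the standard comparison. Test both beside wild type at equal protein concentration. If the first extends the hairpin well, the floppy loop is dispensable even if the second fails. I'm fairly confident R2448 is worth preserving, though its role is unproven and the exact 2441 boundary is my judgement.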